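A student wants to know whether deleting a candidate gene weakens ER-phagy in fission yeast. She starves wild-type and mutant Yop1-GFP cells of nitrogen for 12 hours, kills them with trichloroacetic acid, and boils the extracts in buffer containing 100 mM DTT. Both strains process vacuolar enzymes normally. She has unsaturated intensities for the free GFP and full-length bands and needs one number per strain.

The usual score is free GFP / (free GFP + full-length), whose weakness is that it misses delivered but uncut reporter. If a fraction d reaches the vacuole and a fraction p of that is cut, the score equals d × p. Treating living cells with DTT can lower p, so ranking DTT against starvation requires a proteolysis-independent readout. Here, DTT touches only dead extracts. The strains share one treatment and have similar proteolysis, so p cancels between them. She should calculate the usual score and compare the strains directly.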